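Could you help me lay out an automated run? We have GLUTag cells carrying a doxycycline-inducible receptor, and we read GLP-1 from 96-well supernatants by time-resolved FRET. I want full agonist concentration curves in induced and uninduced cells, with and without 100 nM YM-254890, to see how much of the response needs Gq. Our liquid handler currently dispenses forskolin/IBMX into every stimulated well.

Building the curves on forskolin/IBMX is customary, but YM-254890 lowers that secretion in GLUTag cells by itself, even at your dose. Your curves could sink with receptor signaling intact, whichever reader you use.

Load the dispenser with the phorbol ester PMA instead, for a final 300 nM, because YM spares the release it evokes. Reserve basal and PMA-only wells, with and without YM, for both induction states. Once those show an intact PMA response, and your agonist's effect remains visible, express each curve relative to its matching PMA-only wells. Flattening under YM then points to Gq.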